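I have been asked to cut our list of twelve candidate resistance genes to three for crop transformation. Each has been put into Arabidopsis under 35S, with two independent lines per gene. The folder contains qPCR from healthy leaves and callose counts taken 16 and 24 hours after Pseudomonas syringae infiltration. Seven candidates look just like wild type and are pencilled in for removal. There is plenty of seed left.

Dropping those seven assumes they had extra protein while the callose was forming. Nothing in the folder establishes that. A day of infection can leave 35S output lower, unchanged or higher, and a native defence gene can be induced until wild type effectively catches up in transcript. Healthy-leaf qPCR could mislead my ranking in either direction.

I can't apply a standard correction. Support for a decline is slim, and nobody knows why labs see different things, so I need to check each construct.

I'll repeat the infiltration with wild type and both lines per gene, including an untreated baseline and mocks for each time. At 16 and 24 hours, I'll split the treated leaves between callose staining and extraction. That includes a harvest within 14 to 20 hours, when weakening may be visible. Any earlier callose count would need its own sample, since the onset isn't known. Distant leaves need separate assays only if we rank on systemic effects.

I need protein as well as RNA, because turnover could shift independently of synthesis. Both assays must recognise native and introduced products. I'll confirm that my references stay steady under infection and won't use a 35S reporter as one.

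For every line and harvest, dividing infected transgenic by mock transgenic gives retention. Dividing infected transgenic by infected wild type gives overexpression, which matters most for the shortlist.

If I stain any GUS fusions, I'll grade midvein, secondary veins and mesophyll individually from 0 to 4, compare like tissues, and back that up with fluorometry in case the stain saturates.

Then I can sort the candidates. Those with verified excess protein and more callose move up. Those with verified excess and no effect move down. Those without an excess during infection get marked as inadequately tested, since they could still be useful genes.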